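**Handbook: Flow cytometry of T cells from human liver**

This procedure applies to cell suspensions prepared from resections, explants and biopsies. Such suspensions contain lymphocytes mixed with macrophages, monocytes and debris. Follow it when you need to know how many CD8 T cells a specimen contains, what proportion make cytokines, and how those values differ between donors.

1. **Keep CD14 out of the dump and detect it separately.** Some hepatic CD8 cells apparently pick it up from myeloid cells. Dumping these potent cytokine producers typically costs nearly a tenth of CD8 cells, and occasionally almost half.
2. **Block Fc receptors.** This reduces false staining.
3. **Gate lymphocytes, tight singlets, then live CD45-positive, CD19-negative, CD3-positive, CD8-positive cells.** Scatter and CD3 are what exclude myeloid cells.
4. **Measure the CD14-positive fraction, f, against a fluorescence-minus-one control.** Use fresh cells, since culture can inflate it.
5. **Compare size, CD45 and T-cell receptor staining between subsets.** A mismatch suggests doublets.
6. **Report the total and both subsets, including unstimulated values.** If p and q are the responding proportions of CD14-positive and CD14-negative cells, the total is fp + (1 − f)q. A dump reads low by f(p − q), which differs between donors.
7. **Establish f for your own cohort.** Other laboratories' findings are mixed for unknown reasons, so note age, dissociation method and freezing.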